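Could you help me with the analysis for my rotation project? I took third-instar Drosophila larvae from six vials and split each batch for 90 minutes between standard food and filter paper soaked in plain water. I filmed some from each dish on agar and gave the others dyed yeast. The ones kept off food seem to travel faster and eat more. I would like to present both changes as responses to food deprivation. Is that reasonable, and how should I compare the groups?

Yes, that reading fits your design. Faster crawling becomes ambiguous when larvae are deprived on concentrated sugar, such as 20% sucrose, which draws water out of them. Those animals are thirsty too, and a short drink can restore their speed without any protein. Yours spent the whole period on paper soaked in plain water, so thirst does not explain their movement, and you need no rehydration group.

I would proceed as follows.

1. Calculate each larva's speed as path length divided by time, using the same recording window throughout.
2. Measure ingested dye per larva after equal feeding times.
3. Average each measure within each dish, and subtract the fed value from the starved value for each source vial.
4. Report the mean of those six differences with its confidence interval, separately for speed and intake.

If the differences hold, write that starvation increased crawling speed and yeast consumption. Keep your phrase "food deprivation," since you withheld all nutrients together and cannot assign the speed change to protein in particular.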